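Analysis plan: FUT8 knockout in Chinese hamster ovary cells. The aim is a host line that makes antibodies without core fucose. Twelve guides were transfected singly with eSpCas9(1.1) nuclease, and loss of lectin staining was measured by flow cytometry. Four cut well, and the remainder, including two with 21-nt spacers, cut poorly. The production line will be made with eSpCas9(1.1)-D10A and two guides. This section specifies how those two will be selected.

All twelve guides remain eligible, whatever their nuclease score or length, because a poor cutter can work well with the nickase beside a strong partner. We will transfect every opposite-strand, PAM-out pair within roughly 100 bp with eSpCas9(1.1)-D10A, in three independent replicates. Pairs will be ranked by (day-10 knockout fraction − non-targeting background) / day-3 transfected fraction. A guide will be excluded only if all its pairs are clearly outperformed. Evidence for such rescue covers few targets, in human cells, so we will confirm our leaders by repetition and amplicon sequencing.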